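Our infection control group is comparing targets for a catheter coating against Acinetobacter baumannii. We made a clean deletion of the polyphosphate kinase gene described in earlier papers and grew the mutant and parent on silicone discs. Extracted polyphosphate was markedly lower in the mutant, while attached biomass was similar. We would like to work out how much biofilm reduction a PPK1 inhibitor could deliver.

Most people would subtract mutant biomass from parental biomass and predict no benefit. That assumes the deletion removes everything the drug would inhibit.

With two isoforms, write the drug's effect, approximately, as D = dA + dB, where each term is the biofilm lost by removing that copy. Deleting PPK1B measures only dB. The accompanying polyphosphate drop places no limit on dA, and PPK1A can support biofilm while adding little to the pool.

To obtain dA, locate all copies by protein similarity, noting PPK2 as well, and identify your deletion. Assay each mutant's biofilm regardless of its polyphosphate level, using translucent, passage-matched cells. Test a double mutant if neither single loses biofilm.

Add vehicle or a growth-sparing gallein dose to each strain, then fit genotype, treatment and their interaction with Tukey comparisons. If D comes from PPK1A, its mutant should match the treated parent and drop no further, despite room above background.

Because other groups' findings are inconsistent, check this by complementation in your strain. Performance on catheters needs its own test.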